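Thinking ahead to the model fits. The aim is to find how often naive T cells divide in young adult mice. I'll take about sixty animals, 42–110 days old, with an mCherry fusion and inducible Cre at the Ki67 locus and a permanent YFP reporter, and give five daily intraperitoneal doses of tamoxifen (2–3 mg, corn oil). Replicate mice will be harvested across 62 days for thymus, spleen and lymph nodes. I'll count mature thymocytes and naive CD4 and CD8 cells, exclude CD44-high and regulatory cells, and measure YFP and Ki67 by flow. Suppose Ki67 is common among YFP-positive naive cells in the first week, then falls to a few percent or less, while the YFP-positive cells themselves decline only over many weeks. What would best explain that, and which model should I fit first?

Ki67 works as a proliferation index in tumours and cultures because cells are measured where they divided. Naive T cells instead arrive from a highly proliferative thymus, and the protein remains detectable for a few days after mitosis. Recent emigrants can therefore carry both YFP and Ki67 without dividing in the periphery. Sustained peripheral division would keep renewing Ki67 in the labelled cohort, so its collapse while the cells persist favours inheritance.

The labelling could itself disturb the system, since tamoxifen and Cre activity can transiently reduce thymic output. However, the mature thymocyte counts track that change in supply. To conceal frequent division, treatment would have to suppress it severalfold for weeks after drug clearance while sparing survival, which is unlikely.

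The best explanation is that cells divide in the thymus, emigrate with residual Ki67 and then persist for weeks with little or no division. The first model, fitted separately to CD4 and CD8 cells, should be a single naive population with Ki67-high and Ki67-low states, influx driven by the measured mature thymocyte numbers and labelling, Ki67 decay over roughly three to four days, and constant loss. Peripheral division can then be estimated against a zero-division version, and will probably be near zero, with intervals of many months or longer.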